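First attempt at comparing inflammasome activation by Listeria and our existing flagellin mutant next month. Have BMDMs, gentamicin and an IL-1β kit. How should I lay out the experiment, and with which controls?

I'd compare the strains in LPS-primed BMDMs at MOIs of 1, 5 and 20, collecting at six hours. Expect a partial reduction at most, since Listeria activates AIM2 and NLRP3 as well as flagellin-sensing NAIP5/NLRC4.

1. Seed 50,000 to 100,000 cells per well in a 96-well plate the day before, without antibiotics. Use triplicates and a parallel plate for bacterial counts.

2. Grow both strains overnight in BHI at 30 °C without shaking. This matters because Listeria largely represses flagellin at 37 °C, which could erase your difference. Check motility in soft agar beforehand.

3. Prime with 100 ng/ml LPS for three to four hours, keeping an unprimed set. Pam3CSK4 is a good alternative if you want less type I interferon.

4. Wash the bacteria, add them and spin at about 300 × g for five minutes, so the nonmotile mutant gets comparable contact. Plate both inocula to confirm the dose. If you opsonize, also run both strains unopsonized, since serum coating can change uptake unequally and alter IL-1β signaling itself.

5. After 30 minutes, wash and add medium containing 10 µg/ml gentamicin. At about 90 minutes, wash the parallel plate, lyse in sterile water and plate dilutions to compare uptake. Equal MOIs can give unequal intracellular doses, so fewer internal mutants could mimic a flagellin effect, and more could hide one. If counts differ, adjust the inocula and compare IL-1β at matched intracellular loads before crediting either flagellin sensing or uptake.

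6. Include untreated cells, LPS alone and LPS plus 10 µM nigericin for the final hour as your positive control. If available, add a complemented mutant and an hly mutant, which stays in the vacuole and should give little signal. VX-765 at about 25 µM tests caspase-1 dependence.

7. Collect and clear the supernatants, then assay IL-1β neat and at 1:10. Measure LDH on fresh supernatant against fully lysed cells, and freeze the remainder for TNF. Count intracellular bacteria from the same wells to compare final loads.

Run one pilot to choose the MOI, then repeat with macrophages from three mice, treating each mouse as one replicate. Lower IL-1β and LDH with similar uptake and TNF supports an inflammasome effect. If the strains match at similar loads, try 1 µM MCC950 to remove the NLRP3 contribution before concluding that flagellin plays no detectable part. If even nigericin fails, check the priming first.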